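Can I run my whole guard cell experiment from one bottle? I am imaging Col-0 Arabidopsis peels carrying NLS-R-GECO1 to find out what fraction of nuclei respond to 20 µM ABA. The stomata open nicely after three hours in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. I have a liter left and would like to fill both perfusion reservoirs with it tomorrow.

**Best answer:** Make a second bottle, identical but without CaCl₂. Even alongside 50 mM KCl, 20 µM calcium can set guard cell nuclei fluctuating, so you would score some as responders regardless of ABA.

Keep your present bottle for opening stomata. Switch to the new one shortly before the five-minute baseline, and dilute the ABA in it too. You need no chelator.

This advice has a narrow evidence base, so try both buffers with vehicle for a whole recording. Check that omitting calcium flattens the traces and that ABA still works.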